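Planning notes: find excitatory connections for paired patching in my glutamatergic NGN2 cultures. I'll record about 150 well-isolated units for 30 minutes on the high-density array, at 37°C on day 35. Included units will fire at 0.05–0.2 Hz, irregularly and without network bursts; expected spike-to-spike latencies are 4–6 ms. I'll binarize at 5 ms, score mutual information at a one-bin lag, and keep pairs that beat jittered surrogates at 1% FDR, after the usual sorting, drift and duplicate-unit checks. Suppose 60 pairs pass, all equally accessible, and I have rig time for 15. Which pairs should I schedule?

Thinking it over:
The natural choice is the 15 highest scores, provided a higher score really means a better chance of finding a synapse. Mutual information has no sign, so in principle it could reward suppression as well as excitation. But I have 360,000 bins and only 90 to 360 spikes per unit, which gives about 0.02 to 0.36 chance coincidences per pair at my lag. Even observing none would be unremarkable. Anything that passes must therefore have an excess of following spikes, which is the direction I want.

Binning could favour some latencies over others. A 5 ms delay always lands in the next bin, while delays of 4 or 6 ms land there about 80% of the time. That may shuffle neighbours around fifteenth place, but it is too small a loss to justify rescoring.

Firing rate matters more, since a busy presynaptic cell earns more information than a quiet one with the same transmission probability, and my rates span fourfold. That would distort a ranking of synaptic strength. However, I only need connections that are there when I patch. With equal recording lengths, mutual information is proportional to the log likelihood ratio against independence, so the busier pair's advantage reflects real evidence. Dividing by rate would promote pairs resting on a handful of events. I will also miss synapses too weak to trigger spikes, which costs little with four candidates for every slot.

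Shared input could still produce coincidences without a direct connection. Without network bursts, its main source is absent, and the jittered surrogates account for slow changes in joint activity. A hidden neuron driving both cells with a 5 ms offset remains possible, but another score computed from the same counts would not expose it, whereas patching will.

I'll schedule the 15 passing pairs with the highest mutual information, treating the leading unit as presynaptic. I'm fairly confident this spends the rig time well, even though some pairs may prove unconnected.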